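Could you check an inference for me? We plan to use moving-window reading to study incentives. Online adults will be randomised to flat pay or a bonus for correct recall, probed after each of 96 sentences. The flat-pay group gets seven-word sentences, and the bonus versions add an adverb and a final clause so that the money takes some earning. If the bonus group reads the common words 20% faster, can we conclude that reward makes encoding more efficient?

Most reviewers would ask whether keener people end up in the bonus group, but randomisation answers that.

The difficulty is that your treatment comes bundled with a bigger task, while you measure only the portion both groups share. Identical material needn't receive identical effort, because people may choose a working speed for the job as a whole. In a moving window, the mask could tell them its size before they begin, although nobody should treat that explanation as tested.

Your bonus group is also your long-sentence group. You might expect the extra memory burden to slow them, making any acceleration more impressive. The observed direction is the opposite, so you could obtain your whole result with a bonus that does nothing.

Lengthening sentences can reduce reading time on unchanged words by roughly 25%, even when most additions come afterwards and every trial tests recall. That size is provisional, but you couldn't claim more efficient encoding from this design.

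Give both pay groups the extended sentences, with the same 96 trials and the same mix of questions. If difficulty interests you too, cross pay with length in four randomly assigned groups. Then analyse log reading times on the common words, alongside recall accuracy, and estimate the effect of reward only between groups whose sentences are equally long.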